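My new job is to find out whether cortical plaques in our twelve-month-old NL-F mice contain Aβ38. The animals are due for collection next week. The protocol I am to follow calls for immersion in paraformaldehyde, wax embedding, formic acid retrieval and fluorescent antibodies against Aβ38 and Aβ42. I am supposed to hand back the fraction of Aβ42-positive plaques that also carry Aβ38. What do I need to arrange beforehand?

I need Bouin's fluid, because this protocol could hand me a misleading zero. Plaque Aβ38 in NL-F mice is undetectable after paraformaldehyde but visible after Bouin's. That rests on very little evidence, so I should check it in our own animals. Bright Aβ42 would be no reassurance, since it appears with both fixatives. Davidson's isn't established for this purpose.

I'll perfuse with PBS, then give one hemisphere a day in 4% paraformaldehyde and its partner a day in Bouin's. I must remember that the picric acid in it is explosive when dry. Both halves get the same dehydration and embedding, 6 µm sections, and four minutes in 98% formic acid after dewaxing. I'll run the double label plus an N-terminal Aβ stain and keep the microscope settings fixed.

If the halves agree across mice, our protocol stays. If Aβ38 appears only after Bouin's, I'll give a separate fraction for each fixative and report detection as fixative-dependent. I won't write that these plaques lack Aβ38 on the strength of paraformaldehyde sections alone.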